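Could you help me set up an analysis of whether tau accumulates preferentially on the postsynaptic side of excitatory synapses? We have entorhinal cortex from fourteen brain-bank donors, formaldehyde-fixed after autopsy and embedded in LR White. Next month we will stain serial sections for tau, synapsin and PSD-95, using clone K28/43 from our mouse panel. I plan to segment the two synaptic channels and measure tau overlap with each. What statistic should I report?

Your statistic depends on a valid postsynaptic mask, so replace K28/43 first. Although good in mouse, it gives almost no specific labeling in embedded autopsy cortex. You would mostly be measuring tau overlap with background specks.

1. Obtain its sibling K28/77, along with K28/74 and K28/37. Support for these in autopsy tissue is slim and qualitative, so titrate them on serial 70 nm sections from several of your own donors.
2. Co-stain with synapsin and an independent PSD-95 antibody. Expect real puncta to cross at least two sections, abut synapsin, and stay out of nuclei and inhibitory synapses. Mask lipofuscin, which can mimic overlap.
3. Score each candidate by reference-defined synapses detected per volume, and by those synapses divided by all its puncta. Use one clone that does well on both for every donor.
4. Among paired puncta, calculate each donor's tau-positive postsynaptic fraction minus the tau-positive presynaptic fraction. Report the mean difference across donors with a confidence interval.
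5. If tau-rich tissue appears to have fewer synapses, verify that with another working clone.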